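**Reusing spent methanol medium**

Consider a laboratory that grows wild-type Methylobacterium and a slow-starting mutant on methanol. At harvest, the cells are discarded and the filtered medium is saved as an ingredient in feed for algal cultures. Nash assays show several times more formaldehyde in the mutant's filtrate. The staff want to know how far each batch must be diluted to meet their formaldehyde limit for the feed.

The right sample depends on where the concentration matters. Medium readings can mislead when they are used to infer buildup inside bacteria, because a lagging strain may release abundant formaldehyde while staying viable and normal within. That question calls for assays of lysed pellets together with colony counts. Here the bacteria are discarded and only the liquid reaches the algae. The filtrate is therefore the correct material, and the ordinary Nash assay is sufficient.

Assay each batch in replicate shortly before use. Prepare fresh standards in unused medium, subtract a medium blank, and read at 412 nm. Dilute any sample that falls above the standard curve, and confirm that a known addition of formaldehyde is recovered.

Divide the batch concentration by the permitted concentration to obtain the minimum dilution factor, assuming that the diluent contains no formaldehyde. A batch at four times the limit needs at least three volumes of diluent per volume of filtrate, plus a margin for assay error. The calculation holds whatever caused the bacteria to release the formaldehyde.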